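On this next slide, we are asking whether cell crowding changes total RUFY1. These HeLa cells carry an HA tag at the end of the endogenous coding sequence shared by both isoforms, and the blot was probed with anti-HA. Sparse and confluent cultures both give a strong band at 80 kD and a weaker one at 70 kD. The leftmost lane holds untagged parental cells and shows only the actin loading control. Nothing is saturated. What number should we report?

Begin by confirming that each band depends on the protein you mean to measure, because size alone cannot tell you. You may remember that Santa Cruz sc-398740 gives this same pair of sizes in HeLa, yet its lower band outlasts RUFY1 knockdown. With that reagent, adding the pair dampens real changes, so you quantify the upper band and label it long-isoform RUFY1.

Now look at what we have here. We are detecting HA, and the parental lane has nothing at either position. An unrelated HeLa protein that bound anti-HA would show up in those cells as well, and their actin tells us that the lane was loaded. Both bands therefore come from tagged RUFY1, and the ordinary sum is correct.

So go ahead. For each bright band, subtract the mean background from the mean intensity and multiply by the box area. Add the two results, divide by actin, and then divide by the average for the sparse cultures on this blot. That is your fold change in total tagged RUFY1.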